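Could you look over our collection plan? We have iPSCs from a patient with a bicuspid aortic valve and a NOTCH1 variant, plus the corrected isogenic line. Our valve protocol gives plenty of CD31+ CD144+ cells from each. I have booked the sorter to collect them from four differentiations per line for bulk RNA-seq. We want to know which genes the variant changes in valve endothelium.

Each library averages whatever enters the tube, and valve protocols produce vascular as well as endocardial CD31+ CD144+ cells. If your lines make different proportions, composition will masquerade as gene regulation. By simple arithmetic, a one-fifth vascular share nearly triples a transcript that is tenfold higher in vascular cells. I would separate them first.

1. Stain unfixed cells for viability, CD144, LEPR and CLDN5. Avoid selecting on NPR3, which would keep chamber endocardium and lose your valve cells.
2. Use antibodies recognizing extracellular epitopes, and confirm CLDN5 staining on live vascular endothelium.
3. Gate live CD144+ singlets, setting LEPR and CLDN5 thresholds with fluorescence-minus-one controls.
4. Collect LEPR+ CLDN5− cells for the genotype comparison. Save the vascular CLDN5+ cells separately, recording their share in every batch.
5. Before making libraries, check by qPCR that ADGRG6 and ART4 favor the first fraction, and PDGFB and A2M the second.

Experience with this sort is narrow, so pilot both lines. Report the samples as endocardial-enriched, since chamber cells also pass.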